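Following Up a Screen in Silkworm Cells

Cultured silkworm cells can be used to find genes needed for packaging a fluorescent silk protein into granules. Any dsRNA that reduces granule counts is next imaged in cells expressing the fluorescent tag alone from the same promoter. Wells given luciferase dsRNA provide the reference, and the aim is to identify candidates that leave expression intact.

Check the luciferase dsRNA against untreated cells and a second, unrelated dsRNA before using it as the reference. One accidental match to a silkworm transcript may lower expression, and candidates that lower it equally will then look harmless. Compare per-cell brightness under identical conditions in independent experiments. If all three agree well within your tolerance, proceed. If luciferase alone is dim, replace it and retest the candidates. If both dsRNAs are equally dim, retain a dose-matched reference. Evidence for this bias is limited, so measure it before correcting anything.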